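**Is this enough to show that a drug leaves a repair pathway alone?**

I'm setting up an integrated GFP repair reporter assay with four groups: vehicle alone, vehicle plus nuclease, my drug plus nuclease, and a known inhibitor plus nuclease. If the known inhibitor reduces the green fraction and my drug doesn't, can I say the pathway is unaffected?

**Best answer**

Your drug never appears without the nuclease, so none of those controls can reveal fluorescence that it causes by itself. That happens with birabresib in U251 EJ2-GFP cells, and such background can fill the gap left by reduced repair.

It isn't established for other combinations, so check yours. Add a drug-only group with identical dose and timing, and compare its green fraction with vehicle alone. If they match, interpret your experiment normally. If the excess is substantial beside your normal nuclease response, the assay is confounded, so switch to pre-cut, non-replicating reporter plasmids.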